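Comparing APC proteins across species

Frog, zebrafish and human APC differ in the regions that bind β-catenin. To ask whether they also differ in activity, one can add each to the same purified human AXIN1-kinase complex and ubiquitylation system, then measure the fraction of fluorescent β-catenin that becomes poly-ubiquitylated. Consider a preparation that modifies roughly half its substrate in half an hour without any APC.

The natural first attempt uses fully active kinases. Yet the AXIN1 complex already does half the possible work, so unequal orthologues can appear equivalent. Instead, partially inhibit GSK3 in all tubes, including the APC-free reference. Begin with 5 µM CHIR-99021, 5 mM ATP and 30 minutes. The unassisted reaction suffers most, stretching human APC's effect to perhaps sixfold. These settings are not established for other species, so titrate for the largest ratio with and without human APC that leaves a measurable baseline. Compare every orthologue at that single dose.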